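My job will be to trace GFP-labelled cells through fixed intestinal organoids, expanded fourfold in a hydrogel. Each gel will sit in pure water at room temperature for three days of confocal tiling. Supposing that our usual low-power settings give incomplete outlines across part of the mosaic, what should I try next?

The last fields spend days unread. Anything labile can disappear in that time and seem never to have existed. Drug analysts meet this when a metabolite detectable in freshly thawed plasma goes missing after long processing, probably through breakdown.

My vulnerable component is GFP, which dims with both time and light. If the gaps cluster in late tiles, I should suspect that before blaming patchy expression.

I will try 1% (w/w) EDTP (Quadrol) in both the expansion water and the imaging bath. It partly protects GFP in tissue, by an unknown mechanism, but organoids need a pilot. I will run sister gels with and without it at matched pH, remeasure the expansion factor, and compare final over initial background-subtracted intensity after the full three days.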